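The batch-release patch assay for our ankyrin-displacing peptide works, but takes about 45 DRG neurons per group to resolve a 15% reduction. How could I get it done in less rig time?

If the target is Nav1.8 and your cultures are unstimulated, sensitize them first, since displacing ankyrin does little at rest. After peptide pretreatment, give both groups 250 µM 8-Br-cAMP for 30 minutes at 37°C, then record promptly. Doubling the effect at similar scatter would quarter your numbers. The gain is uncertain, so pilot a good batch and confirm that control conductance rises before resetting release limits.

Your numbers also imply about 25% cell-to-cell variation.

1. If the peptide acts within minutes, record before and after in each cell, with vehicle controls for rundown. If those changes vary by 10%, about eight cells per group will do.
2. If it needs preincubation, use a narrow soma size range, one culture age and same-prep controls. Reducing variation to 18% roughly halves the numbers.
3. Record only the release measurement, using a few pulses at a fixed time after break-in, and share controls across batches tested together.
4. A prespecified one-sided test saves about 20% of cells.

Longer term, I'd release on an ankyrin-binding competition assay plus HPLC and mass spectrometry, validated against patching with good and deliberately degraded batches.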